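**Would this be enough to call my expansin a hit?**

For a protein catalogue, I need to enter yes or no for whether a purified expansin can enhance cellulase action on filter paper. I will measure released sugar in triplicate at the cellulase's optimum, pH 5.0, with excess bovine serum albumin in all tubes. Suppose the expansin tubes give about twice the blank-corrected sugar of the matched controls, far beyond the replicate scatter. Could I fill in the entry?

Yes, you could. Testing only at an enzyme's optimum causes trouble when you see no benefit and conclude that there is none anywhere. For example, the expansin EXLX1 barely affects cellulose grafting by Equisetum hetero-trans-β-glucanase at its optimum of 5.5, despite stimulating it at 4.5 and 6–6.8.

In your scenario, enhancement is already visible, and the catalogue asks only whether it occurs. Results at other pH values could not undo that answer. Enter yes, and record pH 5.0 with the difference and ratio relative to your controls.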